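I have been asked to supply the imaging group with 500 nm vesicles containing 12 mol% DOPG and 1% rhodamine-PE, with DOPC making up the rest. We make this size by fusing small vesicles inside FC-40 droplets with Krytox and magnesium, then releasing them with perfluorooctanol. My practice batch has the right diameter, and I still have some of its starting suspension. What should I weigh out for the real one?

I cannot simply weigh out 12%. DOPC and dye survive fusion and release only about a third as well as DOPG, so its share could more than double. I will run both saved samples by LC-MS with internal standards. Each lipid's final-to-initial signal ratio, divided by DOPG's, gives its retention rᵢ. For targets tᵢ, my starting fractions are xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), which probably means about 4% DOPG. This correction is untested and retention may vary with composition, so I will also try 3% and 6% and measure each finished batch.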